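Crystal violet staining is meant to measure how much bacterial film clings to a vessel. The dye is dissolved in ethanol and its colour read. Treated films can hold back extra dye, possibly through denser attachment, so a real increase disappears. Any measurement can mislead when some of its target stays in an unread portion.

**Exercise**

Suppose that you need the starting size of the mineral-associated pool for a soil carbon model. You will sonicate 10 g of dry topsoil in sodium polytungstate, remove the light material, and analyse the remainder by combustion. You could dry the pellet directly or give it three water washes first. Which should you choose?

**Solution**

One route creates a portion that nobody analyses, and any target entering it vanishes from the total, however precise the readings. The wash water is the counterpart of the stained vessel. Carbon leaving in it would start the model with too small a stable pool. The biofilm needs an extra extraction, whereas the soil needs less handling.

Dry the pellet directly. Washing a sodium-laden heavy fraction mobilises organic matter, and three rounds cost about a tenth of the soil's carbon. First analyse the reagent to confirm negligible C and N. Then aspirate, dry at about 50 °C, and weigh and grind everything together. If pellet plus salt weighs 12 g and contains 15 g C/kg, the pool is 15 × 12 / 10 = 18 g C/kg soil. Using the salt-inclusive mass cancels the dilution.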